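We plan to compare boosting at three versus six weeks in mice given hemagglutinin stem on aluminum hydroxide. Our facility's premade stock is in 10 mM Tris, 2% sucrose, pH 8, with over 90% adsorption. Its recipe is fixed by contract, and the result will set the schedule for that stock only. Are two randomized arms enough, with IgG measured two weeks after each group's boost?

Best answer: A loading figure offered as a credential catches my eye, because signs of readiness can outlast the ability to perform. Old lung cell cultures, for instance, carry a surfactant marker while secreting little. Your stock may well have such a gap: this antigen binds alum efficiently in low salt, yet immunizes much better with 140 mM NaCl.

To mislead you, though, that gap would have to enter your conclusion, as it would if you inferred potency from binding or ranked alum against another adjuvant. You are choosing a schedule for this exact, unchangeable stock, and measuring its antibody response directly. Any weakness belongs to the product you need to characterize.

Run the two arms with equal doses, size them for the smallest difference you care about, and compare log titers to choose the interval.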